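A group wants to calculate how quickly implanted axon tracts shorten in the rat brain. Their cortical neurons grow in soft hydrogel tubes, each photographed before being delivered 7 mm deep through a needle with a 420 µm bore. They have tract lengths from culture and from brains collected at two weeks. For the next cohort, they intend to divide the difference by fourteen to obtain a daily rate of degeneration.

Each final length arises from three successive events: descent, release and residence in the brain. Ignoring growth and processing shrinkage, we can write:

Final length = starting length − descent loss − release loss − biological loss.

The proposed rate describes degeneration only if both mechanical losses vanish. Withdrawing the needle over a motionless plunger addresses release loss. However, tissue can enter even this narrow bore on the way down, squeezing the graft against the plunger. Loading flush with the tip merely makes the graft carry that load.

It follows that the tip must travel closed and open only on arrival. Heat-seal closely fitting polymer tubing, trim the seal to 0.5 mm, and slit it three times lengthwise so it vents and can tear. Fit this sterile sheath over the loaded needle, descend, and secure the needle. Pull the sheath up to rupture it, then withdraw both with the plunger held still.

Because the supporting evidence is only qualitative, measure tracts in a few animals euthanised immediately. Use their retained fraction of starting length as the baseline for later loss.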